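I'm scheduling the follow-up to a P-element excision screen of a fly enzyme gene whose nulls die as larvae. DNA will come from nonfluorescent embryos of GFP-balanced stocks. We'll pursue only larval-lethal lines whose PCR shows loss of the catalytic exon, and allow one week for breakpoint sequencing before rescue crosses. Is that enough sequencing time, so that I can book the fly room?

The balancer's intact copy might confuse the reads, but picking nonfluorescent embryos excludes it. The other question is whether reading only around a repaired break could miss the damage that matters. Excision lines can carry tiny indels 1–2 kb from the insertion site, probably made during repair. These mislead when the site looks clean, so that the line is labelled precise or its phenotype is blamed on another locus. Such lines need the whole gene and several kilobases compared with the parental chromosome.

Yours will each lack the catalytic exon, and will die at the stage expected of a null. The deletion already accounts for the phenotype, so the ordinary workup is appropriate. Sequence across each deletion junction, align it to establish the endpoints, and move on to transgenic rescue. A week is reasonable for those reads, so book the room.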